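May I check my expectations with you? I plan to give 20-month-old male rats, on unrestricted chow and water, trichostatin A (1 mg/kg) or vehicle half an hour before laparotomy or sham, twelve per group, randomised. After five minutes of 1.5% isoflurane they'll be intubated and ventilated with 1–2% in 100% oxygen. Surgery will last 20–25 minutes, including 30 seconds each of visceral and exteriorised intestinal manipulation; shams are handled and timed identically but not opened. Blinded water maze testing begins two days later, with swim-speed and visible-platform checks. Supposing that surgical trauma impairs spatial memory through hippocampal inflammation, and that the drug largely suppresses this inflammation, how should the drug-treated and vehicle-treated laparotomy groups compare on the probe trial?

I first wonder whether the operation could disturb the brain through low oxygen, carbon dioxide retention or low glucose. It would take a substantial, sustained disturbance to impair memory days later. These rats are ventilated with pure oxygen for only about 25 minutes, so serious hypoxaemia is unlikely. Imperfect ventilation could shift carbon dioxide, but a brief, modest shift should leave little trace. The animals are fed, and isoflurane and surgical stress tend to raise glucose. Shams share the anaesthetic, and both laparotomy groups share the whole procedure, so I don't see this creating or hiding the drug difference.

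Next I consider whether trichostatin A could improve memory directly, since histone deacetylase inhibition can enhance consolidation. That would need to persist from a single dose of a rapidly cleared drug until training two days later. Some lasting transcriptional effect is possible, but I would expect it to be small, and your drug-treated shams will reveal it. Rapid clearance doesn't undermine protection, because the drug is present when the inflammatory response starts, and you are supposing that suppression succeeds.

I also ask whether treated rats might simply be less sore and swim better. Your speed and visible-platform checks should catch a difference large enough to matter, and the proportion of time in the target quadrant depends little on speed anyway.

On your assumptions, then, I expect the drug-treated laparotomy rats to outperform the vehicle-treated laparotomy rats on the probe trial. They should spend more time in the target quadrant, search closer to the former platform position and probably cross it more often. They should approach sham performance, perhaps with a small residual deficit, while vehicle-treated operated rats fall nearer the 25% chance level. I would look for a surgery-by-drug interaction, with a clear benefit after laparotomy and little change in shams.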